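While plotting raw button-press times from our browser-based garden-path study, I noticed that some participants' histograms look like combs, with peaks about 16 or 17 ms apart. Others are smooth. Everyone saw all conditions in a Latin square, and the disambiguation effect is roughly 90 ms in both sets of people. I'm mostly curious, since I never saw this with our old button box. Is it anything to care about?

No, it's harmless for your effect. That spacing is one frame of a 60 Hz display, which lasts 16.7 ms. On some combinations of browser, operating system and hardware, key presses are effectively registered once per frame, so times pile up at multiples of that interval. The smooth participants probably have setups that timestamp presses independently of the screen, or faster displays whose steps are too fine to see. Your button box most likely had its own millisecond clock.

Rounding to the frame adds noise with a standard deviation of about 5 to 7 ms, which is tiny beside reading times that typically vary by 100 ms or more from trial to trial. And because everyone saw all conditions, any constant lag on a given machine cancels out of the comparison. Finding roughly 90 ms in both sets of people is just what you'd expect.

Keep everyone and analyze as planned. Device differences would mainly matter if you compared absolute times between groups using different equipment. If the combs bother you in a figure, set the bin width to a multiple of the frame, such as 50 ms, and they should disappear.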